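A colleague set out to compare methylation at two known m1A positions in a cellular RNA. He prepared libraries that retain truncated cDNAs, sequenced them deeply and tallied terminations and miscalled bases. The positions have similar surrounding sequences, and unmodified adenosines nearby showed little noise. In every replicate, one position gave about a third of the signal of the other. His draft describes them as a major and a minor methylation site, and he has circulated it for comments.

Calling one site minor could mislabel a position that is just as methylated as the other, or more so. Reverse transcriptase sometimes copies m1A correctly and leaves no trace. The frequency depends on the site, even among similar sequences, and the resulting underestimate can approach threefold. Replicates and deep coverage simply reproduce that bias precisely.

The draft should drop the ranking until the following work is done.

1. At each position, calculate a, the fraction of reads covering the 3′ neighbour that terminate there, and m, the mismatch fraction at the position itself. Combine them as s = a + (1 − a)m.

2. Verify the signal with a methyltransferase knockout and correct for what remains. Other modifications, such as N6,N6-dimethyladenosine, can resemble m1A.

3. Report each occupancy as between s and 100%, stating the assumption that truncated and read-through cDNAs are recovered equally.

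4. Measure occupancy in an aliquot of the sequenced RNA by nucleoside LC-MS with an isotope-labelled internal standard. This is the step that decides the comparison. Moles of m1A per mole of RNA equal (m1A/A) times the adenosines per molecule. Because digestion pools the positions, use isolated fragments or single knockouts to separate them. Expect about 10% error, and check that the sites sum to the wild-type total.

5. Divide each s by its measured occupancy. The resulting detection probability applies only to that site with that protocol, and later comparisons across samples remain semi-quantitative.

Short synthetic standards offer no dependable shortcut, since even a linear calibration may have the wrong slope for cellular RNA. The evidence for unequal detection is narrow and supplies no general correction factor, but step 5 will show whether it affects his sites.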